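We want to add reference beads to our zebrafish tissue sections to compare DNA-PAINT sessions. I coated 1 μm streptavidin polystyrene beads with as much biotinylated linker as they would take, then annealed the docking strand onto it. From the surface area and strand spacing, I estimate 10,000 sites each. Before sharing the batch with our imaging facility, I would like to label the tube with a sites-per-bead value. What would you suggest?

Label it with a measured value. Beads made this way may have just hundreds of reachable sites, well below your estimate and a thousandth of nominal capacity. Only one product supports that expectation, so test this batch.

Acquire whole-bead astigmatic HILO movies, choosing imager concentration and duration so that k_on × c × t is about one. Tally binding events per bead, treating a spot that persists across frames as one event. Simulate tallies for different site numbers with your imager's rates, then interpolate backward from each observed tally. Write the median, spread and assumed on-rate on the tube.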